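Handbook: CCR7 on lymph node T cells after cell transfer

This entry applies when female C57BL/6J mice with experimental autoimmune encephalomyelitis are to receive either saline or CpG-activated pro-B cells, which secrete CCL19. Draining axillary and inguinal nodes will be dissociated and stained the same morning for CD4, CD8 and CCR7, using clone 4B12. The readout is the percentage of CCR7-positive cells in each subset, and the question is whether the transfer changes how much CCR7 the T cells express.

Stain every sample both with and without a brief acid wash. In these nodes, the extra CCL19 occupies CCR7 and hides it from the antibody, so recipients' T cells stain dimmer. Acid largely removes the difference from controls. Results differ between labs, so the steps include a check on your own cells.

1. Divide each suspension in two, so that every mouse provides its own comparison.
2. Prepare 0.2 M acetic acid with NaCl. Confirm the salt against an established stripping protocol, because this method lists 0.5 mM whereas 0.5 M is conventional.
3. Expose one aliquot to the acid to release bound ligand, then return it to neutral buffer. Time and temperature have not been optimized, so start with 15–60 seconds on ice.
4. Give the other aliquot a neutral mock wash with identical timing and spins. This is the essential comparison, because CCL19 also internalizes CCR7, and receptor recycling during handling could restore some signal without acid.
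5. Block Fc receptors for 10 minutes at room temperature to limit nonspecific binding.
6. Stain for CD4, CD8 and CCR7, with isotype controls to show the background. Record viability and cell recovery, since the wash's effects on them are unknown.
7. Look at the saline group first. Shorten the wash if acid lowers its CCR7 staining, because a gap that closes through loss of control signal is not recovery.
8. Compare the percentage of CCR7-positive cells between groups under each wash. Keep the mock-washed values, which distinguish mice with and without the added CCL19 source even though they do not measure receptor abundance.

Expect acid to raise the recipients' staining toward the saline level while the mock wash leaves it dim. When you see that pattern, present both sets of values and report the recovered difference as CCR7 masking.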